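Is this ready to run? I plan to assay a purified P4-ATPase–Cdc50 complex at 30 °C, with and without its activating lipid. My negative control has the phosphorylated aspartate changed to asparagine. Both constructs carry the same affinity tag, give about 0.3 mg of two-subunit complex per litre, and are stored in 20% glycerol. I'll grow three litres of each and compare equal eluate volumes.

Best answer: With any supposedly selective mutation, ask what else it removes. Properties that rely on the same structure can vanish together, and the whole difference is then attributed to the one you targeted.

In yeast Drs2p–Cdc50p, this very substitution, D560N, leaves both subunits poorly expressed. Its eluate lacks the complex and anything that travels with it, so the normally yielding dephosphorylation mutant E342Q is preferred there.

That problem requires a shortage of mutant complex, and your constructs give the same amount per litre, with both subunits present. Equal cultures will therefore supply a properly matched control.

Go ahead with the aspartate mutant and three litres each. Purify them side by side, subtract each preparation's rate without activating lipid from its rate with it, and report the difference as the complex's activity.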